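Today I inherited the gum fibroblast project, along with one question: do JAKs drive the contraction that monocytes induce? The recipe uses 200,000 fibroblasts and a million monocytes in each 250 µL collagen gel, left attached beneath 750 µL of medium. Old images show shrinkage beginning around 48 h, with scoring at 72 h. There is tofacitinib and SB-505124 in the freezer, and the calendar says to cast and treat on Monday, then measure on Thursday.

Treating only on Monday could hand me a false negative. Tofacitinib at casting can leave these gels contracting normally, while the same dose a day later can nearly stop them. TGF-β receptor blockade needs the early slot, so one schedule will not serve both drugs.

My key wells will therefore see no drug until Tuesday. Each donor gets three gels apiece for vehicle, Monday tofacitinib and Tuesday tofacitinib. Spiking in 10 µL of 100 µM gives about 1 µM without removing accumulated cytokines. I will match vehicle on both days. Fibroblasts alone and Monday's 5 µM SB-505124 will be my controls.

Could I just dose on both days? Only as an extra arm, since nobody knows whether the drug fades or early exposure changes the cells.

I will image daily, checking that Tuesday's dose precedes any shrinkage. On Thursday I will compare percent area lost against vehicle, pairing donor means. If nothing is blocked, I will check phospho-STAT3 suppression in spare gels and try other hours, because the 24 h choice rests on little evidence.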